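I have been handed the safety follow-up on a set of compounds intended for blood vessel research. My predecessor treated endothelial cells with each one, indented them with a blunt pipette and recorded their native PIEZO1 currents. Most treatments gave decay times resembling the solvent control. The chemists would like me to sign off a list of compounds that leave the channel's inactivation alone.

What would a bad compound look like in these files? Possibly just like solvent. The pipette holds its position, but the cell yields and the force fades. Channels probably close for lack of stimulus, even if a drug has largely stopped them inactivating. So the apparently harmless compounds are the ones I must retest.

I will record cell-attached patches under pressure clamp at −60 mV in a high-potassium bath. After finding where the response saturates, I will divide peak current by the current left at 500 ms, averaging three nearly saturating pressures. A lower value than solvent flags a compound.

Patches adapt too, so I also need availability. That is the peak at −60 mmHg straight after 500 ms at −20 mmHg, divided by the rested peak. I will clear a compound only if both measures match solvent.

Published experience is mixed, and the deactivation explanation is inferred. I should put a known inactivation-slowing treatment through both assays here. Meanwhile, I can only tell the chemists that poke-evoked decay was not detectably changed.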